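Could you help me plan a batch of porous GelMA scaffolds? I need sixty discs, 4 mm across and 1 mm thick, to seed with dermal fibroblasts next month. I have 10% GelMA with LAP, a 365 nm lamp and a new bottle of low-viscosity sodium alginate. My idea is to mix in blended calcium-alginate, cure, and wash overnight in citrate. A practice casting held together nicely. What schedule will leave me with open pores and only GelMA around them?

Set aside the first two weeks to prepare shorter alginate. Your bottle may be near 170 kDa, and citrate can dissolve the particles while leaving chains that long inside the GelMA.

1. Aim for about 16 kDa by stirring a small, covered batch at 20 mg/mL and 80 °C for three days. Dialyze against water at a 3.5 kDa cutoff and freeze-dry.
2. Gel a 20 mg/mL solution in 13 mg/mL calcium chloride, blend for 30 seconds and spin gently for five minutes.
3. Use 16 g of wet particles per gram of dry GelMA. Cast, chill at 5 °C for 15 minutes and cure for ten minutes at 10 mW/cm².
4. Give the cell-free discs 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline, then rinse.

Success has varied across laboratories, so pilot this before casting sixty. Image disc centers before and after leaching, using fluorescein-labeled shortened alginate and an untreated control. Leach longer if signal remains. Imaging cannot rule out traces, and you should assess pore connections separately.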